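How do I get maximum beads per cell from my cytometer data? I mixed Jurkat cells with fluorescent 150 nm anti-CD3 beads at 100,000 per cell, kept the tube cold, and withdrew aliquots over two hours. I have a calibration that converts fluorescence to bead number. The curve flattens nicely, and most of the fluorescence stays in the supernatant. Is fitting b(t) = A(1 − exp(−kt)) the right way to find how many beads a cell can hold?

That fit gives the apparent plateau at your dose. Capacity could be two to three times higher, however good the fit looks, so you need to see whether the cells take up more when given fresh beads.

Your bright supernatant shows that beads remain, but they may be poor binders. Beads probably differ in antibody number and orientation, and a reactive minority could run out with about 95% of the total still free. Leaving the tube longer would then gain little.

Here is what to do.

1. Set up parallel tubes for one, two, three, four and five rounds, each with a million cells in 100 µL of cold PBS containing BSA. Make a matching set of CD3-negative cells, since nonspecific binding builds up too.
2. Add your 100,000 beads per cell. Incubate for 30 minutes at 4°C, mixing gently every 10 minutes.
3. For each further round, spin at 300 × g for 10 minutes, discard the supernatant, resuspend, and incubate with a full dose of fresh beads. This replacement is the step that matters most.
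4. After a tube's last round, wash it twice by centrifugation and read it, checking that the signal stays within your calibrated range.
5. Subtract the matching negative control and report capacity where another round adds nothing. Three rounds is a reasonable expectation. If the second adds nothing, your original plateau stands.

The explanation is inferred, and the evidence covers few bead products. You can check it by offering used supernatant to new cells alongside unused beads at equal concentration. Weaker loading from the used beads points to depletion. Also include one incubation matched for total dose and time, because extra rounds increase both.

Finally, agreement with a packing calculation would not prove that the surface is full. Reasonable choices of radius and packing fraction move that ceiling severalfold.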